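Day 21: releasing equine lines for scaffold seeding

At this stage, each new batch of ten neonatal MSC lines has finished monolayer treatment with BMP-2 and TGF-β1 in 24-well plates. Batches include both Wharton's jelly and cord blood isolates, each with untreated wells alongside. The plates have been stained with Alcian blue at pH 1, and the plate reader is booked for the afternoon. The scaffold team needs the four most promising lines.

1. Go to the microscope before dissolving any dye. Poor cartilage formers can match good ones in absorbance while holding their blue inside the cells.
2. Mask the labels to avoid bias, and capture matching phase contrast and brightfield views at 10× and 20× to reveal cell edges.
3. Sort fields into unstained, intracellular, extracellular and mixed. Only blue lying between and beyond cells counts as matrix. Stacked cells look dark too, so a nodule without matrix at its margin stays unresolved.
4. Release only lines with consistently more matrix than their untreated wells, even if fewer than four qualify. Blue cells alone give no evidence of deposition.
5. Order these by the share of fields with matrix, treated minus untreated. When replicates overlap, give cord blood priority as the better-supported source.
6. Request safranin O, collagen II and I protein, and mineral checks after 28 days in scaffolds. The evidence supports flagging false positives, but the ranking is unproven. Any spare scaffold should carry a rejected line to test it.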